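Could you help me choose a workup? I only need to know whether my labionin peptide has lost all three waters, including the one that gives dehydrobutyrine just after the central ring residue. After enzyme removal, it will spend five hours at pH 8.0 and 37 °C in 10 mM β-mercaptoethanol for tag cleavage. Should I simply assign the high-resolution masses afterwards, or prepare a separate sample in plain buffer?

A ring-bound alkene sitting in thiol gives me pause, because rings can change how readily their members react. Labionin can activate dehydrobutyrine in that position, probably by distortion, giving over 70% adduct where the linear form gives none detectable. That misleads anyone who reads adduct as failed cyclization.

You, however, are counting water losses. Thiol addition contributes 78.01 Da and doesn't put the water back, so a triply dehydrated peptide remains recognizable with or without it. Neither form can be confused with a missed dehydration, which adds 18.01 Da. Use the sample you already plan to make, assign its peaks as usual, and report the dehydration count.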